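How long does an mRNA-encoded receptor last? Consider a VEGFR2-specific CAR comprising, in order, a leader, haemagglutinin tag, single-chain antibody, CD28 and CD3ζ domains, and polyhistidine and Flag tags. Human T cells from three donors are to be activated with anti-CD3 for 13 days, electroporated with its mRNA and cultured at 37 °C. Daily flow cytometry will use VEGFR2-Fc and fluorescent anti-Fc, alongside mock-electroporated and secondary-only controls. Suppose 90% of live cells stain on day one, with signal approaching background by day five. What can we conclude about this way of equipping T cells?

We can conclude that mRNA electroporation equips T cells efficiently but transiently. About nine in ten live cells display a receptor able to bind VEGFR2 within a day, and that expression is largely gone by day five.

The staining supports this directly. VEGFR2-Fc binds intact cells through a receptor that has reached the surface with its antibody domain correctly folded. The mock-electroporated and secondary-only controls account for background binding, and the three donors show whether the pattern is reproducible.

The decline is what we expect from the delivery method. The mRNA is translated in the cytoplasm within hours, but it neither replicates nor integrates. As it decays, receptors removed by normal membrane turnover are no longer replaced, and cell division dilutes what remains. As a rough illustration, an overall signal half-life of 18 hours would leave only about 2–3% of the day-one signal four days later.

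Might the three tags be responsible for the short lifetime? They would have to destabilise a receptor that would otherwise persist well after its message had gone. These are peptides of only about six to nine residues each, placed at the ends of the mature protein, outside its folded binding domain. Ligand binding on 90% of cells argues against a serious folding or trafficking defect. The tags could shift the level or turnover modestly, but an untagged receptor would face the same mRNA decay and dilution, and would also disappear over days. They do not change the conclusion.

In practice, these cells should be used within about a day or two of electroporation, while expression is high, and sustained treatment would require repeated doses. The same short lifetime limits how long the cells can attack normal VEGFR2-bearing vessels, and it comes without the insertional risk of an integrating vector.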